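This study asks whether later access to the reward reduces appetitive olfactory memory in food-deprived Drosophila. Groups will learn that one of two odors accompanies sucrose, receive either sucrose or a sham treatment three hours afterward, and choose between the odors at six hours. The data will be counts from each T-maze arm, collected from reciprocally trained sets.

The primary comparison will be five minutes of sucrose paper versus plain paper, both in housing-type agar vials without added odor. Exposures in the maze or with a novel odor will be ineligible, because they preserve memory and would dilute the effect. Training location will not affect eligibility, as vials remain effective after vial training.

We will compare (rewarded choices − other choices) / total across at least ten reciprocal pairs per condition. Because prior evidence is limited, a null result will prompt checks of containers and stray odors before interpretation.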